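A normal virus yield under a drug that neutralises acidic cell compartments seems to show that acidity is unnecessary. Yet a dose that barely matters when present throughout can sharply cut yield when first added during rapid replication. The cells possibly compensate during long exposure.

Similarly, poorly coordinated mice can match normal mice on a rotating rod after earlier sessions, possibly through practice. In both cases, experience of a challenge conceals what it does when new.

**Worked case**

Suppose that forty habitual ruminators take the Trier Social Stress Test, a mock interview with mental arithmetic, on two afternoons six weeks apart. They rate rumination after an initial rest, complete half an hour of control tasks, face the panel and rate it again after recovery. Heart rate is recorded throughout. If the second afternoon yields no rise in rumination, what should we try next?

Returning volunteers resemble the long-treated cells and practised mice, so their scores may understate their susceptibility. Reliable increases over an early baseline can drop from about 40% of such people to almost none, possibly through lost novelty, although heart rate still rises.

Neither parallel predicts a further complication. Rumination can fall before the stressor begins, so even the third or so who finish reliably below baseline need not have a reversed response.

Next, add a rating immediately before the stressor, keeping the resting one. At each visit, count reliable increases and decreases against both. Declare the induction unsuccessful only if, against both baselines, increases are near the chance rate of 2.5% and the mean does not rise.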